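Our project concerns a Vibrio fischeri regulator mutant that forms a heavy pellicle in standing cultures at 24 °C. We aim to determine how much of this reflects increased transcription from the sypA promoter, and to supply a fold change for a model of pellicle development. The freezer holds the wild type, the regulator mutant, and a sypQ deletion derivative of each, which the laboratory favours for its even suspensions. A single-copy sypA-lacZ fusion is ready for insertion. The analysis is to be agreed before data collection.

Primary comparison. The fold change will come from the wild type and regulator mutant with all matrix genes intact. Using only the sypQ derivatives would assume that the two mutations do not interact. If they do, a negligible effect can look like roughly twofold repression, and replicating or rebuilding those strains will not reveal the error.

Strains and growth. All four strains will receive the same reporter. Independent cultures will be grown side by side, standing, at 24 °C in the pellicle medium, because shaking can change the outcome. Any further convenience deletion will need its own check.

Harvest. Pellicle and liquid will be collected together and thoroughly dispersed. OD600 will be read from the suspension assayed. If clumps persist, we will cross-check against total protein, since underestimated biomass inflates the stickier strain's activity.

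Calculation. Miller units will equal 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). We will report mutant divided by wild type for the intact pair, with a 95% confidence interval and the absolute difference. A ratio near one will enter the model as no substantial transcriptional effect.

Secondary comparison. A two-way ANOVA on log activity will include regulator status, sypQ status and their interaction. The back-transformed interaction is the ratio of the two fold changes. We will accept the sypQ background, for this promoter and condition only, if that interval lies within our chosen margin of 0.8 to 1.25. Otherwise, we will verify the strains and normalisation and retain the intact value.

Interpretation. A pellicle can require SYP without this regulator controlling syp transcription, so we will also examine other outputs, such as the cellulose promoter, in intact strains. Evidence for the background effect covers one regulator and promoter, its mechanism is unknown, and measurement error is not fully excluded. The secondary comparison will test whether it applies here.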